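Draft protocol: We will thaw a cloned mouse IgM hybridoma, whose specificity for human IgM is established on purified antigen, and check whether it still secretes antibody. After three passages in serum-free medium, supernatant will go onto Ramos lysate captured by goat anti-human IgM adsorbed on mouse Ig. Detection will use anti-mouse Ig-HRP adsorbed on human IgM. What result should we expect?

Comments: Interference from bovine immunoglobulin can be dismissed, as the medium has no serum.

The sample does have two possible routes onto the plate, which misleads whenever signal is taken as proof of specificity. Adsorbed anti-human IgM can hold mouse IgM directly, probably by shared μ epitopes, making irrelevant secretors look like binders in a fusion screen.

That may well happen here, but you are asking only whether the cells secrete, and both routes require secreted mouse antibody. Expect a clear positive from a producing culture, and background from one that has stopped.

1. Run the sandwich as drafted, in duplicate.
2. Include fresh medium and an earlier positive supernatant.
3. Record signal clearly above the medium as continued secretion, and expand the culture.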